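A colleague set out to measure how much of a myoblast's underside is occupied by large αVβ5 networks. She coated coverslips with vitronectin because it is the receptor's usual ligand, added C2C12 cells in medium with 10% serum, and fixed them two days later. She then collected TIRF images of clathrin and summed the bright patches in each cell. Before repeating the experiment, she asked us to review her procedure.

She should repeat it on fibrillar collagen I and draw her outlines from αV and stonin1. The coating matters most, because two days on vitronectin is too early. Large networks take about ten days there, but only one to three on collagen fibrils.

On ice, she should combine eight volumes of rat-tail collagen I (3–4 mg/mL), one of 10× DMEM and one of 10× reconstitution buffer, giving about 26 mM bicarbonate, 20 mM HEPES and pH 7.4. After centrifuging at 9,000 g for 3 minutes at 4 °C, she should spread it very thinly on chilled coverslips. These need 5 minutes on ice and 30 minutes at 37 °C in 5% CO₂. She can then seed the wet surface and fix 48–72 hours later.

Her clathrin patches would also understate network area, most of which lacks clathrin. She should segment connected regions positive for αV and stonin1 but negative for paxillin, and report clathrin separately.

Collagen's lead rests on example images, so she should first score network-bearing cells on both coatings at 24, 48 and 72 hours.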